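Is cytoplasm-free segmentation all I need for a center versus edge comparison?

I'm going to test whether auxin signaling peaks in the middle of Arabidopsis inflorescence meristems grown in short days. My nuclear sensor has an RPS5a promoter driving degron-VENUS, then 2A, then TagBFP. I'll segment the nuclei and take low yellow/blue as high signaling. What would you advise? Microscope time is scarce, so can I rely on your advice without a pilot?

You also need a baseline. With that promoter and those colors, a reporter with no degron reads lower at the center. The cause is unknown and your fusion might behave differently, but you could be overestimating central signaling.

Make the degron-free equivalent, keeping both proteins nuclear. Use identical imaging and processing, measure one cell layer, align the centers, and divide each image's ratios by their mean. Then view the two maps together.

You can rely on the reading rules without a pilot. A flat control lets you interpret the sensor directly, and a center showing less signaling than its surroundings stands, since this bias could only shrink that difference. Scaling to the mean just puts the maps on one scale and leaves any dip in place.

Your lines do need testing. Check expression in the generation you'll image, and confirm that auxin lowers only the sensor's ratio. Don't rely on dividing sensor by control, which is unvalidated and assumes equal bias.

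Book time for the control, and if it dips, claim a central peak only with independent support.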